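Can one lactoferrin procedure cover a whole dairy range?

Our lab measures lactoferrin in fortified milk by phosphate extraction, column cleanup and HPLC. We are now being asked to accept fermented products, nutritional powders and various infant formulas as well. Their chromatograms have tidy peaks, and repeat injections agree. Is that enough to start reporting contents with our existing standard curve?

Spike each product before extraction and find out what fraction comes back. Choose additions spanning its expected content, then work out percentage recovery as 100 × (spiked result − unspiked result) / amount added. A tidy peak tells you nothing about protein left in the pellet or washed through the heparin column.

Try two warm extractions with ordinary 0.2 M phosphate at pH 8 first, as that is often all you need. Experience is mixed, however. Partially hydrolysed formula behaves well in some hands and badly in others, and the cause remains untested.

When you get under about 90%, prepare phosphate with these amounts per litre:

- Dissolve 120.1 g urea (2 M), which heparin binding withstands.
- Add 4.68 g NaCl (80 mM).
- Add 1.49 g disodium EDTA dihydrate (4 mM).
- Mix in 1.6 mL Tween 20 (0.16%).

Finish by adjusting to pH 6.0, and use it fresh. The benefit is greatest with all four present and fades as you approach pH 8. Contents below 100 mg/100 g may still need two or three extractions.

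Just one lab's evidence backs this mixture, so let your own repeat spikes decide.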